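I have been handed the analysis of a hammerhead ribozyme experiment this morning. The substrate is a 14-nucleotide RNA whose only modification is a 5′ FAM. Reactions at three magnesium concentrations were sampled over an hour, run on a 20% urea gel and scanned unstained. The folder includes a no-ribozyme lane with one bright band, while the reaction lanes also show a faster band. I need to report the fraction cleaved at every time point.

These bands arise because each cut moves one fluorescein from a long RNA into a short fragment, while the unlabelled fragment stays invisible. My question is whether a mole of each labelled species gives the same signal.

With a FAM–BHQ1 substrate, I could not assume so. BHQ1 can lose most of its quenching in a denaturing gel, probably through chemical modification, so borrowing a correction from solution can badly undercount cleavage. I would need a brightness ratio measured in the gel.

This RNA carries only FAM, though. There is no quencher to lose, and a bright full-length band is just what I should see. Ordinary band fractions are appropriate.

I will locate the substrate from the no-ribozyme lane, confirm that no bands are saturated and subtract local background. Then I will calculate P/(P + S), with P as the product intensity and S as the substrate intensity. I will glance at the lane totals for signs of lost material, then plot the fractions against time for each magnesium concentration.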